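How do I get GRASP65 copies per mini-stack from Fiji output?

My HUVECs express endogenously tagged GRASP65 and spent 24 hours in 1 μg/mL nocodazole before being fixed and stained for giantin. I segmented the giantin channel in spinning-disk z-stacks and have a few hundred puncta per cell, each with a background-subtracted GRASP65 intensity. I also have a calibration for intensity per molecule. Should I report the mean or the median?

First estimate how many mini-stacks each punctum contains. Measure its long axis L in deconvolved images and assign n = max(1, round(L/l)). Start with l = 0.6 μm, ideally replacing it with your own electron microscopy value. The boundary between one stack and two then falls at 0.9 μm.

Next, convert intensity to molecules and report Σ molecules / Σ n for each cell, using the same puncta in both sums.

The reason is that nocodazole can leave about half of endothelial Golgi objects as stable dimers. That means three stacks for every two puncta, so your mean would be about 50% too high. The median could sit among the singles, among the dimers or in the gap. Watershed splitting won't reliably separate them either.

Results from different groups don't all agree, so verify this in your cells and quote the dimer fraction you find. Your corrected value should match a singles-only estimate, and super-resolution should show two stacks in a sample of the long puncta. Also inspect bent objects and short, doubly bright ones, which may be pairs meeting at an angle or seen end-on.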